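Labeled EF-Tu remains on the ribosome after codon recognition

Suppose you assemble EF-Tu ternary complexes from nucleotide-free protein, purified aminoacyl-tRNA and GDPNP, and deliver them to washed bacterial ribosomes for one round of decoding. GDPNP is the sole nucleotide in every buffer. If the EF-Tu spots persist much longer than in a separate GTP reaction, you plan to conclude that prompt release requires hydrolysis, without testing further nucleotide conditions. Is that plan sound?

Yes. Persistent binding is the expected result of blocking hydrolysis in this design.

Further nucleotide conditions become important when a bound factor has access to both analog and GTP. For EF-G on E. coli ribosomes, stalls in such mixtures can grow several times longer as the GDPNP share rises, likely because the factor escapes by trading analog for GTP. A lifetime from one mixture then cannot be assumed to be intrinsic. Your reaction is a single turnover with GDPNP as its only nucleotide, so rescue by GTP is impossible and a ratio series is unnecessary.

Carry out the routine checks. Confirm that long-lived spots coincide with ribosomes and are rare on a surface without them. Measure bleaching under the same illumination, and treat events cut off by the end of the movie as censored. If the spots last about as long as the dye, first try dimmer light, or give the dwell as a lower bound.

Then report the result with the GDPNP concentration, and conclude that blocking hydrolysis delays EF-Tu release.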